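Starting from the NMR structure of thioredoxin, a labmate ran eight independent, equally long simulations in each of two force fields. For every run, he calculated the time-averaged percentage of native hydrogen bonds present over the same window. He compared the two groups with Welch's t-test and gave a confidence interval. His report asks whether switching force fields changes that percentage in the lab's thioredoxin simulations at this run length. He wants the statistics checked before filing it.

His analysis is appropriate. Testing replicates of a single protein misleads when the result is used to rank force fields for proteins generally, because the scatter among runs leaves out the differences among proteins. His question concerns thioredoxin under one protocol, so run-to-run scatter is exactly the uncertainty that matters. Additional proteins and a mixed-effects model would answer something he has not asked.

Scoring each run is also fine. Replicates must be pooled first for NOE violations, where distances are averaged nonlinearly and then compared with a bound. Hydrogen-bond occupancy is an ordinary average, so the mean of equal-length runs is identical to the value from their combined frames.

He should go ahead with the eight values per force field. The estimate is the difference between the group means, and its standard error is √(s₁²/8 + s₂²/8), where s₁ and s₂ are the standard deviations across runs. After the usual look at the individual points for outliers, he can file the difference, its confidence interval and the Welch test as planned.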